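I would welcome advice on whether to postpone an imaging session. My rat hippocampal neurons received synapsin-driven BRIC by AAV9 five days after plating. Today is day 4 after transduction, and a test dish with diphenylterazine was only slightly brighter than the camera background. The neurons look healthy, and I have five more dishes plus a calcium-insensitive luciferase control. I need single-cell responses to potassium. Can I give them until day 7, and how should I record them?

Yes, give them until day 7. Waiting causes trouble with overexpressed Orange CaMBI 110, which forms fluorescent puncta and leaves cells nearly dark in bioluminescence and unresponsive. Your neurons express BRIC, which carries a single monomeric fluorescent protein and is not known to share that behavior. AAV expression is usually still rising on day 4, so the ordinary remedy of allowing more time makes sense.

1. Maintain the cultures on their normal feeding schedule, with your usual checks of cell health.
2. On day 7, test one dish with fresh diphenylterazine. Confirm that individual somata stand out from background and brighten with potassium. If they remain faint, check expression by fluorescence, and then check the substrate and focus.
3. Collect as much light as possible. Use a high-aperture 40× objective, remove the emission filter and block stray light. Start with 2×2 binning and 2-second exposures, and keep the final settings constant across dishes.
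4. Choose healthy, expressing neurons before stimulation. Add substrate to each dish just before its recording, and acquire enough baseline to show how quickly the light fades.
5. Gently bring potassium to about 30 mM final concentration, note the frame, and continue through the response.
6. Subtract a cell-free background to get each neuron's luminescence, L(t). For a short recording, fit the unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P, where B₀ is the initial signal, k is the decay rate and P is the plateau. Calculate the response as L(t)/B(t) − 1.
7. Give the luciferase control the same potassium addition. Its signal should hardly move, which supports attributing the BRIC increase to calcium.

Summarize peak responses by dish, and state the viral dose and recording day in your methods. Your existing cultures should serve, and nothing you describe calls for less virus or a new transduction.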